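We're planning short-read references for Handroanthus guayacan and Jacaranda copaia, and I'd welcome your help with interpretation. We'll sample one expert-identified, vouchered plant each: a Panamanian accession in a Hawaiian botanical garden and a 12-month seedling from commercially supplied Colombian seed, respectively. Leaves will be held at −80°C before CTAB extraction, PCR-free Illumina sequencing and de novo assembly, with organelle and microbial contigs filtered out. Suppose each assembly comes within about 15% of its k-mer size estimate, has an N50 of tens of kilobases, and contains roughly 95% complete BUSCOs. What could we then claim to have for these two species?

Short reads assemble well through unique sequence and break at repeats longer than the library fragments. In plants, that usually means good recovery of genes, with transposon-rich regions fragmented, collapsed or missing. An N50 of tens of kilobases is enough to hold most genes intact, 95% complete BUSCOs indicates that nearly all the conserved gene set is present, and agreement within 15% of the k-mer estimate argues against gross loss or duplication.

Those measures say nothing about the species name, which comes from the specimen. Could either plant be a similar-looking relative, given that one is cultivated and the other a seedling from commercial seed? The source's label would have to be wrong and the expert would also have to miss the error, and nothing here suggests either. Expert determination with a voucher is the normal basis for naming a genome, and it keeps the identification open to inspection, so I would use both names.

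You could therefore claim a draft nuclear reference genome for one individual each of Handroanthus guayacan and Jacaranda copaia, with largely complete gene space, though without chromosome-scale contiguity. They would support gene annotation, marker and capture-probe design, phylogenomics, and read mapping for SNP discovery in low-copy regions. Report each with its voucher number and provenance, assembly span against estimated size, N50, and single-copy and duplicated BUSCO percentages.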